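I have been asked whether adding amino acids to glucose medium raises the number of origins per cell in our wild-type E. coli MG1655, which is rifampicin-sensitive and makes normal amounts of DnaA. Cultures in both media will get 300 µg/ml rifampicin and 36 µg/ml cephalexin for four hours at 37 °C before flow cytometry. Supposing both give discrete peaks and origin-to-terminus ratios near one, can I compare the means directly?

I would hesitate if one medium's samples were getting chloramphenicol. It can put counts about a quarter above rifampicin's despite good peaks, and since labs don't all see the same gap, I would then need to try both drugs on split cultures.

Here, though, everything gets the same rifampicin treatment, the strain responds to it, and the peaks and ratios would confirm completion. No drug change separates the samples. I'll compare mean chromosomes per cell directly across replicates and put the protocol in my write-up.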